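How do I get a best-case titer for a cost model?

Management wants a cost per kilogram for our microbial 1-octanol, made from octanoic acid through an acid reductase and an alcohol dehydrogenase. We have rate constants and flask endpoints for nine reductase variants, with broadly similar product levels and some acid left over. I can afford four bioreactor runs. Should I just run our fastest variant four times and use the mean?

That would give you a precise number for what may be the wrong strain. Your pathway passes through octanal. When a bioreactor drives flux up, a quick reductase can supply more octanal than the cells can handle, reducing growth and cycling some back to acid. Thus leftover acid doesn't establish that you need speed, and a far weaker enzyme with average flask performance could set your best titer.

Screen out only the variants with impaired growth or clearly inferior flask titers. Place the others on an activity scale using v = kcat × S/(Km + S), trying several intracellular substrate levels and checking kcat/Km. Spend your runs on wild type, the flask champion, the bottom variant on that scale, and one in the emptiest stretch between them. Measure octanol, acid and cell density as each run proceeds.

This is a hedge based on limited evidence. If raising expression increases bioreactor titer without hurting growth, go with faster enzymes.

Label the cost provisional until you can replicate the leader and run it fed-batch, where production may stall despite good batch performance.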